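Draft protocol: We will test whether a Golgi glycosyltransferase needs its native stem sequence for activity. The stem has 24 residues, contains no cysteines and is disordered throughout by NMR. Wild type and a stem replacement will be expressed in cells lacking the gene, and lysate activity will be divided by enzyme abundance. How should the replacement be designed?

Comments: Endogenous enzyme might ordinarily mask a defect, but these cells have none.

Exchanging a segment can alter its dimensions as well as its sequence, so that sequence is blamed for both effects. This happens with helical stems, where a flexible linker of equal count has over twice the reach and can lose activity that one half as long retains. Those stems call for a length series, judged by its best member.

That mismatch requires a compact structure to be lost. Your stem is already disordered, so an equal number of residues gives essentially the same maximum reach. The ordinary design is appropriate.

1. Replace the stem with 24 residues of glycine-serine repeats.
2. Express this construct alongside wild type.
3. Compare their normalized activities as drafted.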